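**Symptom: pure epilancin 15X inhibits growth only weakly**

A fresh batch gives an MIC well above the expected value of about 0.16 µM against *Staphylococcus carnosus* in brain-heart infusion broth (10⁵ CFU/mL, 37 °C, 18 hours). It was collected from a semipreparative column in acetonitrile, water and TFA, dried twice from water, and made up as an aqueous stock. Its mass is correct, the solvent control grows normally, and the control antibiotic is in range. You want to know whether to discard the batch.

**Likely cause:** The peptide still carries trifluoroacetate on its basic groups, which can substantially reduce its apparent potency. Drying from water does not dislodge it. A normal solvent control does not clear it of blame, because that control tests only for a direct effect on the cells. Recalculating for counterion weight, roughly 30% of the peptide's own, is no substitute for removal.

**Remedy:** Keep the batch and replace the counterion with chloride.

1. Save an aliquot and dry the remainder.
2. Take it up in 2 mM HCl at about 3 mL per mg. Avoid much stronger acid, which puts the dehydroamino acids at risk.
3. Freeze it in liquid nitrogen and freeze-dry it overnight.
4. Complete at least three such acid treatments.
5. Reconstitute it in sterile water, redetermine the concentration and recheck the mass.

**Confirmation:** No reliable fold improvement is established, so run replicate MICs on the treated and saved material at the same molar concentrations. One twofold step alone proves nothing. If activity stays poor, look for remaining trifluoroacetate by fluorine NMR or ion chromatography.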